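An ingredient can matter enormously and still do little when added, if the experiment has another supply of it.

Consider bacteria engineered to turn acetate into the industrial chemical butanediol. Yeast extract helps them grow, but also provides raw material for the product. They then make almost as much without acetate as with it, and conversion is hard to see.

Or take nerve-like cells given a dopamine receptor that prompts them to sprout projections. They sprout before any drug is added, probably because they release dopamine themselves. In dish and flask alike, a high baseline leaves the deliberate addition looking feeble.

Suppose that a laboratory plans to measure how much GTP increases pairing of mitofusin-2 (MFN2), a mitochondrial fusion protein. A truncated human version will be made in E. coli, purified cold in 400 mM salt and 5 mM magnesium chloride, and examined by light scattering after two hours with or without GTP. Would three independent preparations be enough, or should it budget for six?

The answer depends on whether "without GTP" describes the protein's whole history. Here the bacterium is the second supplier, as the extract and the nerve-like cells were. In these ordinary buffers, MFN2 keeps its host's nucleotide and emerges mostly paired. Six preparations would only measure a misleadingly small increase more precisely. Subtracting the baseline would not help either, because it cannot restore the unpaired molecules needed for a response.

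The laboratory should change the purification before counting replicates. That means omitting magnesium and using 1 M sodium chloride while breaking the cells and running the nickel column, then 800 mM during overnight dialysis. Only the final gel filtration should introduce 5 mM magnesium chloride and 150 mM potassium chloride. Once chromatography of a denatured sample shows no nucleotide, and light scattering shows single molecules of about 50 kDa, a pilot with that material can set the number of preparations.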